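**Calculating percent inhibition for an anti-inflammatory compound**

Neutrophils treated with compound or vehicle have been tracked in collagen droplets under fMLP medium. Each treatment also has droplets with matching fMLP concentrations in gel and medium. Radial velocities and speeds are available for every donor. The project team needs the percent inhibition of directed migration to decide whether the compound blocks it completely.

Most people first subtract the matched droplets' outward velocity. However, those droplets may retain a gradient, possibly through collagen adsorbing fMLP, so subtraction can make a weak surviving response resemble complete blockade.

For each treatment, add fMLP-free and gel-only droplets, expecting near-zero and inward velocities respectively if guidance persists. Calculate C as outward velocity with medium-only fMLP minus that without fMLP. Percent inhibition is 100 × [1 − C(compound)/C(vehicle)]. Use matched droplets for speed. Evidence for their drift is sparse, so measure and report it separately.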